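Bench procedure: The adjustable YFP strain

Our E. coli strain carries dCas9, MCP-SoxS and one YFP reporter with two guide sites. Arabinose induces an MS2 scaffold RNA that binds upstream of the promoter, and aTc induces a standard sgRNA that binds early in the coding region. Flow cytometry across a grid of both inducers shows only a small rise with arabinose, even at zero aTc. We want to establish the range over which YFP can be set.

Most people would first add dCas9 or shorten the sgRNA spacer. Expect only partial help, and excess dCas9 is toxic. The standard sgRNA probably takes dCas9 more readily than the activator does, so even leaked amounts can both displace the activator and block YFP.

1. Reclone the repressing spacer into the activator's exact MS2 scaffold. This is the essential change, as it should remove that advantage.
2. Retain the downstream site, because a guide bound there represses even with SoxS attached. Keep the activator about 81 bases upstream of the transcription start.
3. Use moderate induction, tight promoters and sufficient MCP-SoxS, since both guides now share both proteins.
4. Measure YFP with no inducer, each separately and both, to verify activation and repression.
5. Repeat using a reporter lacking the repression site. If aTc lowers activation, competition probably remains, so reduce that guide's expression. If only the reporter with the site activates poorly without aTc, suspect leak.

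Do not skip these controls, because some labs get mixed scaffolds to work and the explanation remains unproven.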